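A target that a reagent cannot reach behaves much like a target that is missing or inert. Human T cells offer an example. With time in culture they hold much of their TIM-3 receptor internally, beyond antibodies applied to intact cells, so the signal drops even as the total rises.

The same happens on a larger scale in a regenerating tadpole tail. RNA probes enter its stiff central rod, the notochord, through a fresh cut, but poorly after healing, and expression seems to decline. In each case, the weak response reflects the wrapping as much as the contents.

**Worked case**

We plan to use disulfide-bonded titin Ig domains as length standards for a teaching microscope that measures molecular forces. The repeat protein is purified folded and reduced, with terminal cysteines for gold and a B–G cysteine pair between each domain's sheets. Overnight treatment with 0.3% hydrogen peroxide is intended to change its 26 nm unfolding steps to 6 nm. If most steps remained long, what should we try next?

These reactive groups are also wrapped, so a poor response need not mean that they are incapable of reacting. The sheets probably restrict peroxide as the membrane restricts antibody. Persistent long steps could thus persuade us to abandon a sound construct.

Here the comparison has limits. Cells can be permeabilized, and healed tails respond to longer processing, but our domains should stay folded, and even three days of peroxide gains little. The effective change is to add a catalyst. Repeat the overnight incubation with 1 mM CuCl₂ alongside the 0.3% peroxide, omitting chelators and reductants. Most pairs should now close, although some domains may require room temperature rather than 4 °C. Finish with 20 mM TCEP for 30–60 minutes on ice, which recovers the terminal thiols at no cost to well-buried bonds, then run size exclusion and recount the short steps.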